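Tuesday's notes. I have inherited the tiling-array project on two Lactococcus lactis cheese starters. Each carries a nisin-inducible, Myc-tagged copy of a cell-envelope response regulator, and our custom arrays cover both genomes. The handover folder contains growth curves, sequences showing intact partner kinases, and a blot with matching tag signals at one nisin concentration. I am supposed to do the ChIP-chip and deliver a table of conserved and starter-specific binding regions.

That blot tells me how much regulator there is, but I also need to know how much is phosphorylated. The fraction could differ around fivefold despite intact kinases, and either starter could lose sites as a result. Arrays depend on occupancy just as sequencing does.

So I need both starters at two nisin doses, one that restores regulation and one fourfold higher, with a blot confirming the increase. Extra protein might rescue one starter's weak sites while muddying the other's signal. I will hybridize replicates alongside untagged and uninduced controls.

From each culture, I will run chilled, unboiled extract on Phos-tag, with a heated control, and divide the shifted band by both bands combined.

My table will show each dose under identical cutoffs, with "conserved" meaning detected in each starter at either dose. I will read individual enrichments against phosphorylation, keeping promoters apart from other regions, since totals cannot tell me activity.

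Other groups' results are mixed. Before trusting persistent absences, I should check which regions change when the more phosphorylated starter lacks its kinase.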